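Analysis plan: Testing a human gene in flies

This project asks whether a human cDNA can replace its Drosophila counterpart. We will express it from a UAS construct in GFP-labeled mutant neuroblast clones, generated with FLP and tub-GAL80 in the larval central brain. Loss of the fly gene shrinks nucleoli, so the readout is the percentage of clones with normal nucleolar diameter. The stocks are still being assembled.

Counting every normal green lineage as rescued would overstate success. Central brain neuroblasts can switch GAL80 off heritably while retaining the wild-type fly allele. Such lineages may make up a fifth of clones, although insertions vary widely.

We will therefore place a GAL4-independent red marker distal to the FRT on the GAL80 arm. Only clones that have lost it, judged blind to nucleolar size, will enter the comparison with and without cDNA. For each cross, we will report rejected clones and background clones per lobe in identically reared, unshocked siblings, counting empty lobes too.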